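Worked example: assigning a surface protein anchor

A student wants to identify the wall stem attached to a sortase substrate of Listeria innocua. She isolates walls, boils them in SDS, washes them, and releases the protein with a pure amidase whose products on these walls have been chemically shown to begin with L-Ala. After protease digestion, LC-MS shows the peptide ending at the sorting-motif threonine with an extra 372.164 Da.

This mass needs caution when intact cells are digested with a presumed amidase, as with C. difficile and CD27L. Cellular hydrolases or an unexpected cut may then remove L-Ala, leaving a stem of identical formula that starts at D-Glu and ends in D-Ala. Here, however, the only active wall hydrolase has a demonstrated cleavage site, so the student can predict the stem directly from it. Adding L-Ala (71.0371), D-Glu (129.0426) and meso-diaminopimelate (172.0848) gives 372.164 Da. She assigns the ordinary tripeptide, beginning with L-Ala.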